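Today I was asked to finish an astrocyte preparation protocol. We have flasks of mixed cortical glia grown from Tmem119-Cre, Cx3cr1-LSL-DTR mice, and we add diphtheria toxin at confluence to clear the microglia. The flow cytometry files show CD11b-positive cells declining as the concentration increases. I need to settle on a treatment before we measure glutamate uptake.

The toxin goes into a flask, which settles which cells it can reach. Had we injected these mice, I would need low doses and early lung samples, because interstitial macrophages there express both drivers and die at doses that spare microglia. My cortical cultures contain no lung cells, so I can simply increase the concentration until the microglia are gone. I will choose the lowest effective concentration, check astrocyte viability against vehicle and toxin-treated receptor-negative cultures, and recount microglia on the day of the uptake assay.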